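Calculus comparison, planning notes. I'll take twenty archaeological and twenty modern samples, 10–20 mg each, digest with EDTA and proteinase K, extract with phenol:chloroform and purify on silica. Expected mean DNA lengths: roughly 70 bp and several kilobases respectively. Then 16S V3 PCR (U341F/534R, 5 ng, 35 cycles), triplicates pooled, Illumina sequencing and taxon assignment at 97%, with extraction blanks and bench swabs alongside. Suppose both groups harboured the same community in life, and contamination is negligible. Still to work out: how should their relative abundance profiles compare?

I first ask what 16S profiling was built for. It was developed on fresh microbial DNA, where nearly every gene copy spans both primer sites, so amplicon length hardly affects whether a template is available. My modern samples meet that condition. The archaeological ones, averaging 70 bp, do not, because the product is roughly 150–200 bp including primers. I would be amplifying only the rare long tail of the fragments.

That would be tolerable if every taxon lost the same fraction, but V3 varies in length. Many bacteria fall near 170 or 190–195 bp, and archaea such as Methanobrevibacter are at the short end. With random breakage, the chance of an intact target is roughly exp(−length/70), giving about 12% at 150 bp, 9% at 170 and 6% at 195. That is already a 1.4- to twofold advantage for short targets. If the tail falls faster, with a decay length of 25 bp for example, the advantage becomes roughly three- to sixfold. Differences in preservation between taxa would add to this, since I am selecting the best-preserved molecules.

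Could too few templates just make the results noisy? Five nanograms is roughly a million bacterial genomes, so even with heavy losses I should retain plenty for the common taxa. The main error is systematic, which means that pooled triplicates will reproduce it and clean blanks will not reveal it.

So I expect the profiles to differ even though the living communities were identical. The archaeological samples should be enriched for short-V3 taxa, such as Methanobrevibacter and many clostridial lineages, and depleted in long-V3 taxa, such as Streptococcus and Neisseria, with the most degraded samples generally most distorted. This could easily pass for a historical shift. I would compare the groups by shotgun sequencing, and test the amplicon bias by shearing modern DNA to about 70 bp and plotting each taxon's change against its V3 length.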